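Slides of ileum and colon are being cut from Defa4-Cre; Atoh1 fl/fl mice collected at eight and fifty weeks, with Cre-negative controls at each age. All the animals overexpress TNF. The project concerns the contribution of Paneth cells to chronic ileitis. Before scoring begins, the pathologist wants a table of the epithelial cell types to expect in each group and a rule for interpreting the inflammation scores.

Each section records what its crypts have recently produced. Differentiated cells are replaced, whereas stem cells pass any deletion to their descendants indefinitely.

Suppose constitutive Cre occasionally acts in a stem cell, or a recombined cell reverts to one. Mutant crypts could then accumulate, each unable to make any lineage requiring Atoh1. Regions without driver activity would escape. This mechanism is untested, but it would explain why this cross loses cell type specificity while retaining regional specificity.

The expected table is therefore as follows.

| Mutant tissue | Paneth cells | Goblet and enteroendocrine cells |
|---|---|---|
| Ileum, eight weeks | Depleted | Retained |
| Ileum, fifty weeks | Depleted or absent | Depleted or absent |
| Colon, either age | Normally absent | Retained |

Absorptive cells persist throughout, as do colonic tuft cells. Ileal tuft cells need separate assessment because they can bypass Atoh1.

Since the supporting evidence is only qualitative, test the table by counting lysozyme, MUC2, chromogranin A and DCLK1 staining against controls of each age. Then assign inflammation differences according to what is missing. Reading the fifty-week scores as a Paneth effect would overlook lost mucus and hormones.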